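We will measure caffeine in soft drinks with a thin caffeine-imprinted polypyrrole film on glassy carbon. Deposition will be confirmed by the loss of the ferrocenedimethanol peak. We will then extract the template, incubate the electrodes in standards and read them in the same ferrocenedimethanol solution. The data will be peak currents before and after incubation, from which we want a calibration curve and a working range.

The probe will be chosen before calibration begins. Blocking by a freshly grown film does not show that a probe will report rebinding. A thin imprinted film can stop hindering a probe once the template is removed, leaving a peak that barely responds to the analyte.

To find out how our polypyrrole behaves, we will record cyclic voltammograms of ferrocenedimethanol, hexaammineruthenium and ferricyanide on imprinted and non-imprinted electrodes. Each type will be examined bare, polymerized, extracted and incubated, with caffeine-free incubations run alongside. The response will be S = (I₀ − I)/I₀, where I₀ is the peak after extraction and I is the peak after incubation.

A large S will not be enough, since soaking or nonspecific adsorption can also lower a peak. If the controls fall equally, we will rework the film. If all probes recover their bare currents, we will extract more gently, and if all remain blocked, we will try fewer polymerization cycles or longer extraction.

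We will calibrate S against log concentration with the probe whose imprinted response most clearly exceeds both controls.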